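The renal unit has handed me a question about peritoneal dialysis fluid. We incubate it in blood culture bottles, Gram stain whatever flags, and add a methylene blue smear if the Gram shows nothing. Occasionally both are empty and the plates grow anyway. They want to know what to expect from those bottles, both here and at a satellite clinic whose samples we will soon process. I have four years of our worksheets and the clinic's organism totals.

I can't just hand back the usual peritonitis organisms in their usual order. An isolate only joins this set by escaping two smears, and an uncommon group that often escapes can outnumber a common one that hardly ever does. The essential job is to get a separate miss rate for each group at each stain.

In adult blood cultures negative by Gram and Wayson, the working expectation is that yeasts make up about half the growth, mostly Candida albicans. Even that rests on narrow evidence, and I have a different fluid and second stain. I'll look hard at yeasts but measure their share myself.

First, I'll link each flagged bottle to both original readings and its final identification, dropping quality control samples. I need the worksheets because an issued Gram report may reflect a reread prompted by the second smear.

Next, I'll sort isolates into C. albicans, other yeasts, coagulase-negative staphylococci, other Gram-positive cocci, Gram-negatives and the rest. Within each, G counts those seen at once, W those seen only with methylene blue, and M those seen with neither.

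Then I'll calculate rescue as W/(W+M), the double-miss rate as M/(G+W+M), and each group's portion of total M. Those portions answer the question for our unit.

For the clinic, I'll multiply its prevalence of each group by our double-miss rate and divide each product by their sum. This assumes our rates hold for their samples, which I'll check as results arrive.

Before reporting, I'll confirm that rescued, missed and no-growth bottles account for every eligible negative first smear. I'll attach confidence intervals and add earlier years if the ranking is uncertain.

If yeasts lead, I'll alert the plate readers and suggest evaluating acridine orange, provided we can use a fluorescence microscope. I also won't credit every rescue to methylene blue, since simply looking again may help.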